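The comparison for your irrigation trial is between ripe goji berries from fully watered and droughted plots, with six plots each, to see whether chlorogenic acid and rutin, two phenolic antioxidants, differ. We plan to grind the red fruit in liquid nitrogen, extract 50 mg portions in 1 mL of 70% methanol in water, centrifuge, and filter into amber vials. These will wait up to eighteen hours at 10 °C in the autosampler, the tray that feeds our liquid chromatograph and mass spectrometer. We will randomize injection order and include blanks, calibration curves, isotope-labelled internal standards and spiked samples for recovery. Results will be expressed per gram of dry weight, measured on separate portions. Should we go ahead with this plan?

The instrument will record peak areas for each compound relative to its labelled standard, so I first wonder whether those ratios could shift with watering for some unrelated reason. Droughted berries may contain more sugar, which can suppress ionization. However, sugars leave a typical reversed-phase column well before these phenolics, and a co-eluting labelled standard is suppressed along with its target, preserving the ratio. The red pigment, mostly zeaxanthin dipalmitate, is too oily to dissolve appreciably in 70% methanol and should largely stay in the pellet.

The bigger assumption is that a vial still represents the fruit after eighteen hours. Chlorogenic acid can oxidize or rearrange into its isomers, and rutin can lose its sugars. Those changes need active enzymes or are driven by heat, light or extremes of pH. Liquid nitrogen halts enzymes during grinding, the methanol suppresses them and precipitates much of the protein, and the mildly acidic extract then sits cool and shielded from light. I expect little loss, and random injection order would keep any slow drift from lining up with treatment.

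Could extraction favour one group? A 50 mg portion holds roughly 40 microlitres of water. Even a ten-point difference in moisture changes the liquid volume by only five microlitres in about a thousand, too little to alter solvent strength meaningfully. Twenty volumes of solvent is also ample for these compounds in finely ground tissue.

That leaves the fruit itself, where water loss could masquerade as enrichment. Going from 80% to 75% water would raise a fresh-weight concentration by a quarter with no extra synthesis. Expressing results per gram of dry weight removes that effect, and drying separate portions spares the analysed material any damage.

I am confident that none of these risks is large enough to distort the comparison between the two sets of six plots. Go ahead as planned.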